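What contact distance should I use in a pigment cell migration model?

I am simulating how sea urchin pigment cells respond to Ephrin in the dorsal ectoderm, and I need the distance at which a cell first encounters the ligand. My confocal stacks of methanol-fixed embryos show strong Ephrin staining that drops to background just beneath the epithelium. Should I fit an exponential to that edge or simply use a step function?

Neither fit will give you the right distance from those stacks. Most Ephrin signal is carried on cytonemes, basal filaments up to 15 µm long. Methanol and everyday formaldehyde fixes strip them away and leave a believable epithelial edge. Your simulated cells could therefore meet the ligand as much as 15 µm too late.

Start again with live embryos, remove the seawater, and fix for 20 minutes in at least 20 volumes of cytoskeleton-stabilizing PEM fixative. A reasonable first recipe is 100 mM PIPES (pH 6.8), 5 mM EGTA, 2 mM MgCl₂ and 4% formaldehyde at room temperature. It may need tuning, so verify with phalloidin that long filaments survive.

After gentle washing, co-stain Ephrin and actin. Find the basal surface by DIC, image at least 15 µm into the cavity, and measure the perpendicular distance to each Ephrin-positive tip. Build your contact rule from that distribution.

This tells you where ligand is available. It does not prove that cytonemes are needed for signaling, so state that part of the model as an assumption.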